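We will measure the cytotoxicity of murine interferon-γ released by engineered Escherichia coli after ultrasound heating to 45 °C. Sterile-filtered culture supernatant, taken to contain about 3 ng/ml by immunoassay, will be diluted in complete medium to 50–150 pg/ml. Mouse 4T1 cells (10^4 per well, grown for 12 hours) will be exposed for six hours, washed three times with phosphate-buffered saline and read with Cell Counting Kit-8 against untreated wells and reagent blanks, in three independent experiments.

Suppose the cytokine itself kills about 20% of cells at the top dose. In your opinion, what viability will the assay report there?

A 4T1 cell in the top-dose well has had 12 hours to attach when it meets a twentyfold dilution of supernatant. For six hours it therefore sits in 95% complete medium and 5% spent broth, with no live bacteria.

That broth brings endotoxin and metabolites absent from the untreated wells. To distort the result appreciably, they would have to kill, or change dye reduction, by around ten percent within those hours. At this dilution the medium remains buffered and nutritionally almost unchanged. Endotoxin may provoke inflammatory signalling, but it is not ordinarily an acute poison for these carcinoma cells, and there are no macrophages to amplify it. A shift of a few percent is more likely. Matched empty-vector supernatant would document this.

The cell then undergoes three brief washes. Healthy 4T1 cells adhere well, and untreated wells receive the same handling, so minor losses largely cancel. Dead and detaching cells are removed, along with soluble broth components that might react with the reagent. During colour development, survivors reduce the tetrazolium while killed cells contribute little. Six hours also allows little difference in proliferation to build up, so the signal should follow surviving cell number reasonably closely.

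Given the supposed 20% killing, the assay should report about 80% viability at 150 pg/ml relative to untreated wells after blank subtraction.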